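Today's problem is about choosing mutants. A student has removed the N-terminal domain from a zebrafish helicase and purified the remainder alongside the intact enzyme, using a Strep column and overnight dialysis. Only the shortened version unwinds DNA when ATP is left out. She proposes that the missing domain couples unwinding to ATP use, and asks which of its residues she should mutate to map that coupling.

Her whole screen assumes that leaving ATP out leaves no nucleotide. Yet the deletion may simply help the protein carry some through purification, which the intact control would never reveal. Support for this is sparse, so have her check. She should compare A260/A280 for both proteins, expecting roughly 0.6 if clean. Next, she should redialyze the short version until its ratio bottoms out there, then assay equal amounts from before and after, with and without ATP. If ATP becomes necessary, her screen loses its premise. If unwinding persists without it, nucleases and passive melting come next.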